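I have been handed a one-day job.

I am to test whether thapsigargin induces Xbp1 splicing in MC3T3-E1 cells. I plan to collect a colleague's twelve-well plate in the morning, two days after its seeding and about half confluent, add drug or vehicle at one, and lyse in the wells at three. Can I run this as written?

A stress assay squeezed into a day makes me wonder about preparation, since cells can react to it and pass that reaction off as their baseline. Delivering reporter genes to cotton with Agrobacterium, for instance, itself turns on wound genes.

The version that matters in MC3T3-E1 needs recent replating. Even without trypsin, cells settling onto plastic splice Xbp1, peaking around six hours and recovering by 24. Seeding that morning would therefore inflate my controls.

But nothing in my day involves lifting cells. They finished recovering a day earlier, and stay attached until lysis. I will dose at one, harvest drug and vehicle wells together at three, and compare their spliced fractions.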